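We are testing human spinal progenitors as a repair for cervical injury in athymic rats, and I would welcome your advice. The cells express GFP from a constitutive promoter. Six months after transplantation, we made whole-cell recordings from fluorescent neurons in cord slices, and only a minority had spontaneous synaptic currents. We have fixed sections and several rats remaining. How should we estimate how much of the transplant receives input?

A neuron enters a dataset like yours only if it still makes enough GFP to catch your eye. Differentiating neurons can silence a transgene, and moving it to AAVS1 would not guarantee protection. Should the mature cells fade most, your recordings will understate connectivity. That tendency is plausible but poorly quantified, so I would proceed as follows.

1. In your sections, pick out cells positive for human nuclear antigen and NeuN without viewing GFP.
2. Reveal the unamplified GFP, calibrate it against live slices, and record each rat's targetable fraction, f.
3. With v as the proportion of green neurons receiving input, bound the overall proportion between fv and fv + 1 − f, before sampling error.
4. In the remaining rats, patch faint and unlabeled cells with a red dye in the pipette, noting their positions and verifying human neuronal identity afterward. Their proportion with input, u, gives the estimate fv + (1 − f)u.

The last step deserves most of your effort, because it tests the bias directly. Bear in mind that spontaneous currents could come from either rat or human partners.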